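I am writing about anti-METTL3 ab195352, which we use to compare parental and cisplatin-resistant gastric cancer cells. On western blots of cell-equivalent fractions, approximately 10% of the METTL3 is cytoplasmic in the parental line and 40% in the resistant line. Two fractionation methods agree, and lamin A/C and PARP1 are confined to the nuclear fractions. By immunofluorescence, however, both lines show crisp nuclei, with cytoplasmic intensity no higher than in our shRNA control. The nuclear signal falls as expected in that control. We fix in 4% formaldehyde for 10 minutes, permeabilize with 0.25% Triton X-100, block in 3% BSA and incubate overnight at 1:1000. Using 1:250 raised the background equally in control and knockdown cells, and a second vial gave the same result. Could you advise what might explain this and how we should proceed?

The likeliest explanation is the antibody. Although ab195352 detects both pools on denaturing blots, it largely misses cytoplasmic METTL3 in immunofluorescence. Binding partners or conformation may hide the epitope, though this is unproven. Your shRNA establishes specificity but cannot reveal a missed pool. Please stain with Proteintech 15073-1-AP, which detects both, titrating against the knockdown in both compartments. Stronger cytoplasmic staining in the resistant line that disappears on knockdown would support your blots.

If the cytoplasm stays blank, test for a cross-reacting band. Please blot both fractions from control and knockdown resistant cells, ideally with both antibodies. If the cytoplasmic band persists while the nuclear band falls, and the second antibody misses it, it is probably unrelated, and you should quantify with the second antibody.

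If the band is METTL3, check for leakage during fractionation. Lamin A/C and much of PARP1 are bound to nuclear structures, so they can stay behind while soluble proteins escape, and two methods can share this weakness. Reprobe for a soluble nucleoplasmic marker, or use NLS-tagged GFP, and compare lysis times of about 2, 5 and 10 minutes. A cytoplasmic share that rises with time supports leakage and calls for shorter, gentler lysis. Your difference could then reflect weaker nuclear retention in the resistant cells.

Sample preparation can also mask or extract protein. Compare your protocol with methanol at −20°C for 10 minutes, formaldehyde followed by 0.1% Triton for 5 minutes, and formaldehyde followed by citrate retrieval at pH 6 and 95°C for 10 minutes, although these may not rescue ab195352. Keep its dilution at 1:1000, and include the knockdown and second antibody in each condition. Also compare background-subtracted integrated intensities across z-stacks, because 40% spread through a large cytoplasm can be quite dim. Further titration or another vial of ab195352 is unlikely to help.

Should the results still conflict, live imaging of endogenously tagged METTL3 avoids both fixation and fractionation, with a weakly expressed tagged construct as a quicker substitute. Until imaging agrees, I would describe the finding as increased recovery in the cytoplasmic fraction, since relocalization is not yet established.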